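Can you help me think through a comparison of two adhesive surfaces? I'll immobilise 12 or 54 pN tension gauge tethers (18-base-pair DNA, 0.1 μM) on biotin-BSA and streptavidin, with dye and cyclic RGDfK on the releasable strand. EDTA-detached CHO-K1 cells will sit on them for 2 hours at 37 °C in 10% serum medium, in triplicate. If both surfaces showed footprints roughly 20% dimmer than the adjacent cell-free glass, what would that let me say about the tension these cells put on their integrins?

Let's follow the dye. It starts on the RGD strand, and when an integrin opens the duplex, it leaves the surface. It may diffuse away or enter the cell, where residual fluorescence would make us underestimate loss. Dimming therefore counts tethers removed over two hours.

Could enzymes remove them instead? Serum nucleases reach the surrounding glass too, so they would mainly lower our reference and would not readily make dark footprints. We would need cell-associated activity clearing about a fifth of the local tethers. That is credible for strongly degradative cells with podosomes or invadopodia, but less likely for CHO-K1, and streptavidin is quite protease-resistant. Mixing in a differently coloured duplex without RGD would check both digestion and removal of the underlying coating.

Next we turn loss into force. Each tether records one threshold crossing, and its nominal strength depends on loading time, so sustained pulls can break it below the stated value. Cells also behave differently on the two surfaces. We expect poor spreading and diffuse loss on 12 pN tethers, but spreading and streaks at focal adhesions on 54 pN tethers. Equal average dimming can therefore come from different areas and different numbers of pulls.

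We could reasonably conclude that the cells mechanically ruptured roughly a fifth of the tethers beneath them on each surface, with some integrins reaching the nominal 54 pN threshold on the stronger one. We could not infer equal tension, an average force, or that every pull exceeding 12 pN also exceeded 54 pN.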